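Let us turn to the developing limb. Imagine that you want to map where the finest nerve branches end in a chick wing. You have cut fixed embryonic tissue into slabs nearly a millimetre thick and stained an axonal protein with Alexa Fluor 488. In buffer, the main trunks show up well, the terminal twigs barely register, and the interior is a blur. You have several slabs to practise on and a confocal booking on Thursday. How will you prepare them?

Most of you would reach for RIMS, and for those bright trunks it would do. But think about what is in it. Every 100 mL holds some 80 to 88 grams of iohexol, or Histodenz. That compound and its iodinated relatives dim xanthene dyes, and Alexa Fluor 488 is a xanthene. The more you add, the less light you get, so the twigs are the first things to go. Would antifade save them? Probably not, since the dye is dimmer without apparently bleaching faster.

What you can do is share the job of raising the refractive index among several ingredients. OPTIClear gets to 1.47-1.48 with just 32 percent iohexol. It uses thiodiethanol to match fatty compartments and N-methylglucamine to ease entry into packed protein. You still give up some brightness, but less of it.

Here is how you make ten millilitres. Into a little water go 3.2 grams of iohexol, 2.05 millilitres of 2,2'-thiodiethanol and 2.0 grams of N-methylglucamine. Dissolve them, bring the pH down to between 7 and 8 with hydrochloric acid, and fill to the mark. Your washed slab sits in at least triple its volume, swirling gently at 37 degrees Celsius, for around six hours. Mount it in that very solution and go straight to the microscope. Afterwards it belongs in PBS, or the signal will slowly decline.

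Now, what we know comes largely from dyes and human brain, so use those practice slabs. Image them in buffer, give each a different medium, and find the same branches with the same settings. Take away the background and divide after by before. That is your retention. Do it near the surface, where better transparency is least likely to fool you. Then ask whether the deepest twigs you need rise above background, and whether they still do after Thursday's likely wait. Pick the brightest medium that passes, and give every slab equal time in it.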